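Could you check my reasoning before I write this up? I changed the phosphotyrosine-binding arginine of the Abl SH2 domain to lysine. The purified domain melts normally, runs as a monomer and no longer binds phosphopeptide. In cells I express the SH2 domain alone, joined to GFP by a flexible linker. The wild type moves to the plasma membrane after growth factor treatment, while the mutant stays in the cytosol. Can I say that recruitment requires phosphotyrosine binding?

Yes, that is the reasonable reading. Such mutants become hard to interpret when the SH2 domain also activates a kinase domain by touching it. The substitution can then disturb the activating surface while leaving the fold intact, so lost activity has two possible causes. Your construct contains no kinase domain, and you are measuring location. There is no activating contact to damage, so you have no need to map one by NMR.

I would finish with the ordinary controls.

1. Blot for GFP to confirm that both fusions are intact, because free GFP would also look diffuse.
2. Compare cells with similar, modest expression, since excess probe can hide recruitment.
3. Confirm that the growth factor induces tyrosine phosphorylation in both sets of cells.
4. Measure the ratio of membrane to cytosolic fluorescence before and after treatment, across independent transfections.

If the difference holds, report that recruitment of this domain depends on phosphotyrosine binding. Keep the claim to your construct, since activation of full-length Abl is a separate question.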